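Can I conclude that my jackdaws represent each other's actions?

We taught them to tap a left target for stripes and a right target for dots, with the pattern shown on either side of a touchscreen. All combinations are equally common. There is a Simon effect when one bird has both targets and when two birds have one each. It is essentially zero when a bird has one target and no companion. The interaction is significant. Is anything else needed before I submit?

Best answer: Look at raw accuracy in that last condition. Is it about 50% for both compatible and incompatible trials? A bird tapping its only target on every trial produces exactly that, and your significant interaction could follow from it.

To find out, calculate each bird's probability of tapping for its own pattern (H) and for the other pattern (F), in the paired sessions as well. Your design gives accuracy = (H + 1 − F)/2, so H = F = 1 leaves no room for a position effect.

If H is well above F, good, though you still need a matched nonsocial object to rule out the companion acting as a spatial landmark. If both are close to one, train with centered patterns, rewarding birds for tapping their own and leaving the other alone for progressively longer. Rerun everything and verify that they still hold back.

You may then get a Simon effect in solitary birds. Support for that is limited and labs differ, so try it yourself. If the control failed and you cannot retest, report co-representation as unresolved.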